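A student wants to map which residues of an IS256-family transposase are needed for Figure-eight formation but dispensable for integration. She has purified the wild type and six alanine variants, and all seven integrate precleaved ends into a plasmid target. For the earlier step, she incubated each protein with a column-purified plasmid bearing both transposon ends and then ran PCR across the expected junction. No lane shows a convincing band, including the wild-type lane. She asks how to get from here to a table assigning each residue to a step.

**1. Can she list any variant as defective in end joining?**

She cannot, because a blank variant lane means nothing until the wild type works. The first suspect is her donor, which comes off the column mostly supercoiled. A copy-out/paste-in transposase can integrate well into supercoiled DNA yet join ends detectably only on linear DNA. Her integration results show that the proteins are active, but they do not show which topology suits the earlier step.

**2. How should she rebuild the assay?**

She should cut the donor once in its backbone before adding any protein, keeping both ends and their flanks whole. Digesting her finished reactions would recover nothing if joining never occurred.

Starting with submicromolar wild type, she should run a time course on the cut donor and on an equal amount of supercoiled donor, before changing metals or temperature. Her negative controls are a one-ended linear donor and a reaction without protein. After stopping the reactions, she should cut the supercoiled samples too, so that all templates amplify comparably.

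PCR with outward-facing primers should yield a product equal to both primer-to-end distances plus a short spacer, perhaps 6–8 base pairs. She should clone it and screen a few dozen colonies, because only a minority may be junctions. A genuine spacer matches the flank beside the attacked end, and either end may attack.

**3. When can she fill in her table, and what can it claim?**

Once the wild type gives verified junctions, she can test all six variants on the donor form that works, at matched protein concentration and time. She should keep supercoiled target for integration and use ends that include the full subterminal binding site. A variant that integrates normally but fails to join ends is then a candidate for a step-specific defect. Ranking partial defects requires quantitative PCR. Support for the linear preference comes from just one enzyme, so her own comparison must confirm it, and her assignments apply only in vitro.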